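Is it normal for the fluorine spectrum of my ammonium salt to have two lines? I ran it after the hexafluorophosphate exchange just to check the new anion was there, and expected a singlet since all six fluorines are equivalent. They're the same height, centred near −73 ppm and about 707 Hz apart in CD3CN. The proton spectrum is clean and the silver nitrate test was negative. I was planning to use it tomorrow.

Yes, that's exactly what hexafluorophosphate should look like. All six fluorines are equivalent, but they couple to the central phosphorus-31, which has spin 1/2 and is 100% abundant, so the signal is a 1:1 doublet. Your shift of −73 ppm and coupling of 707 Hz are both typical in CD3CN.

Together with the clean proton spectrum and negative silver nitrate test, that is good evidence that the exchange worked, so go ahead tomorrow.

- Dry the salt overnight under high vacuum at room temperature and keep it capped. This matters especially if you're threading it through a crown ether, since water and methanol weaken binding.
- If you used NH4PF6, any leftover gives the same doublet. Thorough water washing normally removes it, and residual ammonium tends to show near 6 ppm in the proton spectrum, as a broad signal or 1:1:1 triplet.

For your experimental section, report it as one signal at the midpoint of the two lines: a doublet with J = 707 Hz.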